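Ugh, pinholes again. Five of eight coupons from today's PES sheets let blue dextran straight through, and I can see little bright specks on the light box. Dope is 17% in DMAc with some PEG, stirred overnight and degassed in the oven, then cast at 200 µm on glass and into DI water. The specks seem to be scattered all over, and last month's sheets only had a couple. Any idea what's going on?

My best bet is small bubbles, with dust or gel particles next. Put a few specks under a microscope: clean, round holes suggest bubbles, while a fibre or lump suggests debris. Check the wet film before immersion too.

1. Overnight stirring can trap fine bubbles that a short oven treatment misses. Stir slowly, then stand the dope capped overnight and cast at room temperature. Pour one continuous pool close to the glass, leaving the dregs behind. If you use vacuum, keep it gentle and brief to limit solvent loss.

2. Dust or undissolved PES also leaves scattered holes. Pressure-filter the dope through roughly 5 µm PTFE or fine steel mesh before degassing, and clean the plate and knife with filtered solvent and lint-free wipes.

3. If the film is flawless until immersion, macrovoids may be reaching the skin. Check for a new PEG lot, damp DMAc or a warmer bath, and lower the plate in one smooth motion.

For the next run, split one batch, rest both halves overnight and filter only one beforehand. If both improve, it was bubbles, and if only the filtered half does, it was debris. If neither improves, try 18 to 19% PES, accepting some loss of flux.

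Meanwhile, mark the specks on today's sheets and cut coupons between them, checking each with blue dextran.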